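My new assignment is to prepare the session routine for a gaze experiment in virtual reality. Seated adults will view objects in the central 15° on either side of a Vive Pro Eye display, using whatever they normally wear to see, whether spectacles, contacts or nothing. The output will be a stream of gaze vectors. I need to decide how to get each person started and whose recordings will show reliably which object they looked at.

There are two decisions here, and the calibration message settles neither. A failure does not mean that someone is untrackable, and a success does not tell me the size of their error.

The first decision is when to give up on a person. Spectacles tend to fold this headset's lower light seals, two rubber flaps, over the tracker's illuminators. Asking whether the picture is clear won't do, since the view is only sometimes obstructed. Fog is also common until the headset warms. This is practical lore without formal testing, and merely putting the headset on again may explain some recoveries, but calibration generally succeeds once the flaps are down.

So my routine starts with warming the headset until it and the spectacles stay clear on the face, as nobody has established a duration. I fold the flaps down as I fit it, see that they stay there, and calibrate with spectacles on. A failure sends me back to inspect flaps and fog, refit and retry.

The second decision is whether to trust a session. Everyone will fixate targets locked to the head, spread over the directions and distances of my objects. I skip 0.5 s after each target appears and keep the next 1 s. For those samples I calculate the angle between the gaze vector and the line from eye to target. Its average is accuracy, and its standard deviation is precision.

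Contacts track about as well as uncorrected eyes. Spectacles give less accurate and noisier data even when calibration passes, so I will pilot the gaze regions with people who wear them.

My rule will be to proceed whenever the errors let me distinguish the objects. If they don't, I check flaps and fog, refit and remeasure. Exclusion comes last, after trying the person's own contacts or, for someone who can calibrate, bigger and more separated targets.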